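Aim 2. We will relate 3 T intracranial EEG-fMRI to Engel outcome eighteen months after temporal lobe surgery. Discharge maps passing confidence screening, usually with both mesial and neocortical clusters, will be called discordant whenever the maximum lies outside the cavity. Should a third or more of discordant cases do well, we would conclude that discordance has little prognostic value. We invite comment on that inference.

The inference assumes that everything under one label behaves alike. If a strong association belongs to only some members, the rest water it down until it looks weak and universal. Lipid biochemists meet this when a supplement restores synthesis of one lipid class in mutant cells but leaves another unchanged. The summed classes understate the recovery.

Your label joins operations that remove no activation with operations that, say, spare a neocortical maximum but take a weaker mesial cluster. Patients of the second sort often do well. A possible reason is that contacts attenuate signal within about 1.75 cm, pushing the important activation into second place. Their successes could produce your result even if complete discordance nearly always meant failure, and you would dismiss a useful warning.

Please reserve the prediction of poor outcome for maps with no significant cluster resected. Compare those with maps whose peak lies inside the cavity, using Fisher's exact test on Engel I–II versus III–IV. List the intermediate cases separately as indeterminate, without calling them favourable. Centres disagree on this pattern, so check it by presenting your pooled version as a sensitivity analysis.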